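When you test whether monocytes or macrophages are needed for vaccine protection against a tissue-invading gut worm, you can lose a group before the worm count. With a routine challenge of 200 Heligmosomoides polygyrus larvae, adjuvant-only CCR2 knockouts on a C57BL/6 background die or need culling at days 7–9, with intestinal bleeding. Knockouts vaccinated with the adult worm's secreted antigens in alum survive and clear their luminal worms. The usual design, crossing genotype with vaccination and counting worms at days 21–28, then has no knockout baseline and cannot test the interaction.

The challenge is lethal because these unvaccinated mice lack CCR2, which monocytes need for normal recruitment. One possible explanation is failure to repair the damage from larvae crossing the gut wall; another is uncontrolled inflammation.

Vaccinated groups are not always safe. When vaccinated, challenged mice receive clodronate to deplete phagocytes, about two-thirds can die with haemorrhage, which could reflect phagocyte loss or drug toxicity.

1. Pilot the planned dose in a few adjuvant-only and vaccinated deficient mice, alongside co-housed wild-type littermates. For depletion, add uninfected depleted mice. Monitor to day 14 with humane endpoints, most closely on days 6–10.
2. See which mice fall ill. Bleeding only in infected deficient mice means those groups may be lost. Illness without infection points to the treatment, and illness in undepleted wild types points to the dose or colony.
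3. If only unvaccinated deficient mice are vulnerable, make vaccinated deficient versus vaccinated wild-type mice the main comparison, with wild-type adjuvant controls confirming the challenge. This shows whether luminal clearance survives the deficiency. Check the gut wall too, as live worms can remain there.
4. If you need a vulnerable group, first try sampling it and its comparators before losses begin (days 5–6 for CCR2 knockouts), which measures larval establishment but not expulsion. For late counts, pilot a lower dose in all groups to see whether it prevents deaths.
5. Report survival beside worm counts, since a few survivors may give a biased count.

Don't assume that this pattern carries over to other vaccines, doses, backgrounds, colonies, worms or depletion methods; check first. The four-group design still works with eosinophil, basophil or IL-4Rα deficiency. It also remains reasonable if your pilot mice stay well, but keep monitoring, because a small pilot excludes only high mortality.

Before committing to an experiment that impairs monocytes or macrophages, find out which groups survive, and build the main comparison on those.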